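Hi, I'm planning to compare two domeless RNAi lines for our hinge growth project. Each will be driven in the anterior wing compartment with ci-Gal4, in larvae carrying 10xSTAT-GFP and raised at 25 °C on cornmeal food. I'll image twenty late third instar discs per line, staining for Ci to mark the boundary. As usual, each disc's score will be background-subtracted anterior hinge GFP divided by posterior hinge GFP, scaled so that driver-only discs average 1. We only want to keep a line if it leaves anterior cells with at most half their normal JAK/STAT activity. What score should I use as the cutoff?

Let's write down what the score measures. If a is anterior activity relative to driver-only discs and p is the same quantity for the posterior, our scaled score is a/p. We want a to be at most 0.5, so a cutoff of 0.5 works only if p stays at 1.

We can clear a few worries first. Scaling to driver-only discs handles the normal asymmetry of the hinge pattern. GFP is stable, but ci-Gal4 has been active for days by late third instar, so little reporter should remain from before the knockdown. Ci staining tells us where the boundary lies even if the anterior hinge shrinks, and mean intensities keep area out of the score. Twenty discs should give a reasonable average unless a line falls very near the threshold.

Now we look at the denominator. Posterior cells don't express the hairpin, but they share a diffusible ligand with cells that do. Domeless binds and internalizes Unpaired, so removing it anteriorly can leave more ligand to reach the posterior, especially near the boundary. Disturbed anterior growth could also alter ligand production or the shape of the posterior folds. We don't know how large these effects are, and they could differ between the lines because they depend on knockdown strength.

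Suppose, for illustration, that a line leaves 60% of anterior activity while posterior signal rises by 30%. We would score it 0.46 and keep it, although it fails our requirement. A fall in posterior signal would make us reject a good line. The ratio alone can't reveal either error.

So a fixed cutoff of 0.5 risks misclassifying a moderately effective line. We should stain and image driver-only discs alongside both lines at identical settings, and estimate p from their background-subtracted posterior intensities. Our cutoff for each line is then 0.5/p, which amounts to requiring anterior GFP at most half that of driver-only discs, and is simply 0.5 if the posterior proves unchanged.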